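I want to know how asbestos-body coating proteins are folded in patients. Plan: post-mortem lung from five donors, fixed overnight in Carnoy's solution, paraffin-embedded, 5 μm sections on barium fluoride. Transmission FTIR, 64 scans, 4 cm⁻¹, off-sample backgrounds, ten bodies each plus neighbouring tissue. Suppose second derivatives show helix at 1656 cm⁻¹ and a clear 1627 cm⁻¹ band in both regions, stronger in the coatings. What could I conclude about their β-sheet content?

Carnoy's solution contains ethanol, chloroform and acetic acid, and it fixes tissue by denaturing and coagulating proteins. Embedding then adds further solvents and heating to around 60 °C. Proteins treated this way commonly aggregate into intermolecular β-sheet, which absorbs at roughly 1620–1630 cm⁻¹, exactly where your band lies.

Could processing therefore have created the signal? It readily could, and its presence in both regions fits that explanation. Neighbouring tissue cannot correct for it, because the densely packed, iron-rich coating contains different proteins that may aggregate to a different extent. Surviving helix at 1656 cm⁻¹ does not exclude partial conversion, and more donors would simply repeat the same treatment.

You could conclude that the processed coatings show a stronger β-sheet-type signal than the surrounding processed tissue, but not that they were β-sheet-rich in patients. To address that, measure unfixed cryosections from frozen lung, alongside matched pieces taken through Carnoy's and paraffin. A strong 1627 cm⁻¹ band in the unfixed coatings would support β-sheet that predates processing.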